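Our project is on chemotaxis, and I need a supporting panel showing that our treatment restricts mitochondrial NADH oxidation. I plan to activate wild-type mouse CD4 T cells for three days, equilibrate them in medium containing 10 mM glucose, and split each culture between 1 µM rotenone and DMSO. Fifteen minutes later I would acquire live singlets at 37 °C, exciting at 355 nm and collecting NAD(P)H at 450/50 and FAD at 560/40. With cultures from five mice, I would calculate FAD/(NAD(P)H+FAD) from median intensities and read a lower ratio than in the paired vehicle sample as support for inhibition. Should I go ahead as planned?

Rotenone enters cells quickly and inhibits complex I at nanomolar concentrations, while mitochondrial NADH turns over in seconds. Fifteen minutes at 1 µM is therefore ample to reach a more reduced state, yet too short for much change in mitochondrial mass or cell growth. Activated T cells in 10 mM glucose can sustain their ATP through glycolysis, so acute death is unlikely to distort the comparison.

Lactate dehydrogenase will keep reoxidising cytosolic NADH, but it has no direct access to the matrix pool. Cytosolic NADH and NADPH will dilute the response, although mitochondrial NADH is largely protein-bound and disproportionately bright. I would guess at a total rise of a few tens of percent, which paired medians from thousands of cells should resolve.

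The main optical concern is that 355 nm excites both fluorophores, and the long emission tail of NAD(P)H reaches the 560/40 filter. For illustration, suppose the blue channel reads 100 and the green channel contains 15 units of spillover plus 10 of flavin. The ratio is then 0.200. A 30% rise in NAD(P)H with no flavin change lowers it to about 0.185, and any loss of fluorescence as flavoproteins become reduced lowers it further. Greater spillover would compress the difference, but proportional spillover cannot reverse it or create one between identical samples. The ratio is thus unsuitable as an absolute redox measurement, but your claim needs only its direction.

Splitting each culture controls for differences in activation and cell size among mice, and five pairs are reasonable for a supporting panel with such a well-characterised inhibitor. I see little risk that a consistently lower ratio would mislead you about restricted mitochondrial NADH oxidation, so go ahead as planned.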